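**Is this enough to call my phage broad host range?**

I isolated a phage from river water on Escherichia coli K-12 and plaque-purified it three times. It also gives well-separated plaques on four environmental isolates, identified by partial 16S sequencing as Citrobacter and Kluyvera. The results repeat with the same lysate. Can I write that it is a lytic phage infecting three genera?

So far, you can write that the plaque-purified lysate formed plaques on those strains and that its purity was not independently confirmed. Three rounds can leave two unrelated phages together, and the stock will then plaque on the hosts of either. A lytic member could also conceal lysogeny by the other. How often mixtures persist is unclear, as is the cause, though clumped particles and host prophages are possibilities.

The most important thing is to check the very lysate you tested.

1. **Sequence it and assemble de novo.** Examine every well-covered contig, because keeping only the best one could discard a second phage. Check reads across suspicious regions for misassembly. Look for mixed bases too, since close relatives can collapse into one contig.

2. **Examine it by electron microscopy.** Measure capsids and tails on many intact particles, and look for clusters before taking means. Measure the entire tail, because a contracted sheath can make one phage resemble two.

3. **Pair genomes with particles if you find two of each.** Locate each tape measure gene, whose length roughly tracks tail length. Expect tail A / tail B ≈ gene A / gene B, so a gene twice as long suggests a tail about twice as long. The pairing is provisional and needs a difference clearly larger than your scatter. It cannot resolve similar tails or tailless phages.

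4. **Identify what grows on each host.** Pick plaques from every susceptible strain and run genome-specific PCR, with uninfected lawn as a control.

5. **Try to separate any mixture.** Purify on different hosts, verify the new stocks, and repeat your assays.

6. **Confirm the bacteria.** Partial 16S sequences can match several genera, so resolve ambiguous identities with additional genes or genome sequencing.

One genome, one particle type and matching plaques across hosts support a single-phage claim, though rare contaminants can go undetected. Once this stock passes, it needs no further purity workup, and you can assess that phage's lifestyle.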